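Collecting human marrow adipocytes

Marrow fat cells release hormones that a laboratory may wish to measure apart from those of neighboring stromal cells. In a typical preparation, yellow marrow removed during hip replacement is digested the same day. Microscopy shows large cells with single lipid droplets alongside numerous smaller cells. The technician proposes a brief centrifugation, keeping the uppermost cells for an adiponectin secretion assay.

Proceed with flotation. Spin gently, draw off free oil, lift the adipocyte layer with a wide-bore pipette and wash it by floating it again in fresh buffer. Searching both fractions matters for adipocytes differentiated in a dish, which may sink or rise for reasons still unknown. Those from OP9 cultures at day six, for instance, are expected in the pellet. The technician's cells are mature adipocytes taken straight from tissue, and their large lipid stores make them buoyant. The top layer is therefore the right material for the assay.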